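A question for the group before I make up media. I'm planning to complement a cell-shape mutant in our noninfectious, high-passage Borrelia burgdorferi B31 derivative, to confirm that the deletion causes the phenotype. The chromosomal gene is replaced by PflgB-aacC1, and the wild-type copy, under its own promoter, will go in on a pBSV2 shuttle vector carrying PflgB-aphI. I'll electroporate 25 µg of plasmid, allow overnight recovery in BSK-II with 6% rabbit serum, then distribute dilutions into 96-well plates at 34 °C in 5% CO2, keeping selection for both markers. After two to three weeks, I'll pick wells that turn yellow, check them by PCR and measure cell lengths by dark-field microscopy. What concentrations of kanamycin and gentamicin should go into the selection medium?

The customary concentrations for B. burgdorferi are 200 µg/mL kanamycin and 40 µg/mL gentamicin, so the issue is whether this strain or procedure calls for something different.

After electroporation, the plasmid must establish itself and express aphI before the drug arrives. Overnight recovery allows for that, and high-passage B31 derivatives have commonly lost the restriction systems that impede transformation. The two constructs share PflgB, which could in principle permit recombination with the chromosome, but the homology is short and pBSV2 replicates autonomously. Neither point affects the dose.

Once selection begins, cross-resistance would matter if the resident marker protected untransformed cells. However, the AacC1 acetyltransferase does not confer useful kanamycin resistance, so kanamycin still selects for the plasmid, while gentamicin maintains selection for the deletion allele. A shape mutant could have altered envelope permeability, but it already carries a strongly expressed gentamicin marker, and nothing stated suggests hypersensitivity. Lowering kanamycin on that speculation would mainly favour background growth.

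During two to three weeks at 34 °C, both aminoglycosides are stable enough to hold selection, and the serum and CO2 are ordinary culture conditions already accommodated by the usual doses. A yellow well could contain a spontaneous resistant mutant or a contaminant, but the planned PCR and dark-field examination will distinguish these from transformants. Antibiotic stress could conceivably affect the final length measurements, although these are routine doses for cells expressing both resistance genes, and there is no specific reason to expect it to mimic rescue.

The standard selection is therefore appropriate, with high confidence. The medium should contain final concentrations of 200 µg/mL kanamycin and 40 µg/mL gentamicin.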